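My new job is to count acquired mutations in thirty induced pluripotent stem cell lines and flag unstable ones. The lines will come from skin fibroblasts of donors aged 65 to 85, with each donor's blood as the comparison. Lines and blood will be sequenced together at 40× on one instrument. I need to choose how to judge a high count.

Batch differences would be the standard worry, but the paired samples share a run.

The comparison sample, though, isn't the ancestor of the thing I'm testing. It is a separate branch with its own history. When one branch loses something, a simple comparison records a gain in the other.

If a donor's blood is dominated by a clone with a deletion, inherited variants on the missing haplotype would remain in the line and be called acquired. This is established in family sequencing, where a parent's blood deletion gives a child an extreme de novo count despite normal filtering. For my lines it is a suspicion, but it could make me discard a sound one.

Before calling any line unstable, I'll check whether its excess really reflects a loss in the blood. I'll plot the calls by position and, within any cluster, look for depleted heterozygosity and occasional alternate reads in the blood. Then I'll genotype the starting fibroblasts, which should be heterozygous at those sites if I'm right. Many sites should also be known polymorphisms. I'll mask any confirmed region and judge the line on what remains.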